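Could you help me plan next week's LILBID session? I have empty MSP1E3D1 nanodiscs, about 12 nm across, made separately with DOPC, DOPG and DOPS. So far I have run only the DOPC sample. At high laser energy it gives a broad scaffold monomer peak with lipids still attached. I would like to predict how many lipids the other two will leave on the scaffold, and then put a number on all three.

Most people would start by ranking PS and PG above PC, because salt bridges and hydrogen bonds strengthen once water is gone. Expect a tie instead, at roughly twenty lipids by peak width. All your samples have dioleoyl chains, and with those chains these headgroups make little difference. The scaffold mainly touches tails, which is a plausible but untested explanation.

1. Confirm that each preparation gives one symmetric size exclusion peak.
2. Exchange into 50 mM ammonium acetate near pH 7 and use negative-ion mode.
3. Raise the laser energy until monomers with resolved adducts appear. Keep that setting for all samples, including lipid-free scaffold.
4. Measure full widths at half maximum in daltons, and calculate N = (lipid-bearing width − bare width) / lipid mass.
5. Check N against the resolved adducts, and call gaps of one or two lipids ties unless replicates separate them.

N describes spread, so use the centroid shift divided by lipid mass if you need a mean. The expected count rests on one instrument, and your absolute values may differ.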